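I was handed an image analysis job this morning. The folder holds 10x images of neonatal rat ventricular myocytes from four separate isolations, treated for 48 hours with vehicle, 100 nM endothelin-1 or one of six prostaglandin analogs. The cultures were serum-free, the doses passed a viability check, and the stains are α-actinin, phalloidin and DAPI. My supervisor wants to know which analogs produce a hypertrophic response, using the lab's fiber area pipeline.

Is fiber area a fair readout here? I would distrust it in human iPSC-derived cardiomyocytes. In those cells, 10x morphology and proBNP staining can miss a two- to fivefold rise in NPPA or NPPB mRNA, and endothelin-1 can brighten fibers while shrinking their detected area. I would then need transcripts before calling any analog inactive.

These cultures are neonatal rat myocytes, however, and their fiber area rises along with hypertrophic gene expression. The concern does not apply, so I will use the pipeline as it stands.

I will fix the segmentation settings across treatments, measure α-actinin and F-actin fiber area per myocyte, and average the wells within each isolation. That gives me four independent values per condition. Endothelin-1 should raise fiber area by something like half, which will serve as my check that the cultures responded. Then I will compare each analog with vehicle, matching by isolation and correcting for six comparisons. My supervisor will get fold changes with confidence intervals from the images we already have.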